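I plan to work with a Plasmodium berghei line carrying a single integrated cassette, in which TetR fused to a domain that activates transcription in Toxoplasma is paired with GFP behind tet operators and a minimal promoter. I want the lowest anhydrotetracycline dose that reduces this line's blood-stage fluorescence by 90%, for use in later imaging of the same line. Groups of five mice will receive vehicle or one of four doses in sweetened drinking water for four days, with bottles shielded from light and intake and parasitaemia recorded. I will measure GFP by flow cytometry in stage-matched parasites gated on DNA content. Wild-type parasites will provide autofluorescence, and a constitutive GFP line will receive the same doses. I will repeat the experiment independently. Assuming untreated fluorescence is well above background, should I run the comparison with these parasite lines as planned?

GFP is stable, so fluorescence will lag behind any fall in transcription. If I were sampling after a few hours, that would make every dose look weak. But P. berghei completes a blood-stage cycle in about a day, dividing its contents among many merozoites, and four days allows ample dilution of the protein made before treatment.

That argument depends on the parasites continuing to multiply. Tetracyclines can impair the apicoplast, so a high dose of anhydrotetracycline might shut down the promoter while also slowing growth, leaving old GFP in place and the cells brighter than expected. Could that distort my chosen dose? Growth would have to slow severely to undo several rounds of dilution, and the parasitaemia records would show it. Stage matching limits the effect of a shifted age distribution, while the constitutive line will reveal any general brightening or dimming at the same doses.

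The activation domain was developed for Toxoplasma and might work poorly in Plasmodium. However, I am assuming untreated fluorescence well above background, so there is a signal to reduce. Some of it could come from the minimal promoter or neighbouring DNA and resist the drug. In that case the curve would level off short of 90% after subtraction of wild-type autofluorescence, which would be a true answer about this line. Since I will image the same line, I do not need the result to hold for another promoter or integration site.

Delivery through drinking water is imprecise, but sweetening encourages drinking, shielding protects the compound, and intake records will expose a group that avoids its bottle. Four doses can only bracket the threshold, so my answer will be the lowest tested dose that reaches it in both experiments. That is precise enough for choosing an imaging regimen.

I cannot be sure that any dose will achieve 90%, but I am confident that this design will tell me whether one does. I will run the comparison with these lines as planned.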